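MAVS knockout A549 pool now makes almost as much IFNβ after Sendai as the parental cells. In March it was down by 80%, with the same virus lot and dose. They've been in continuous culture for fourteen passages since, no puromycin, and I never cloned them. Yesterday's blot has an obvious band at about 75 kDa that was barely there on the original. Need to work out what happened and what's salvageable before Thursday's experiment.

Most likely, cells with functional MAVS have taken over my pool. The 75 kDa band fits full-length MAVS, and the residual 20% response in March suggests unedited cells or in-frame alleles were there from the start. Fourteen passages gave them time to expand.

The best option for Thursday is to thaw the earliest knockout vial today, if I have one, alongside parental cells. I'll blot for MAVS before using them and, if numbers allow, check IFNB1 by qPCR 6 hours after Sendai.

Without a vial, I can try puromycin on a split of the current pool, provided the resistance cassette was integrated. About 1 to 2 µg/ml for 48 to 72 hours is typical, with parental cells as the kill control. That won't remove resistant cells with intact or in-frame MAVS, so the band must disappear before I trust them. Sanger sequencing across the cut site with ICE or TIDE will distinguish wild-type from in-frame alleles.

Otherwise, I'll use MAVS siRNA in parental cells, at 10 to 20 nM if I have 48 to 72 hours, or postpone. The current pool can't serve as a knockout, and recent results need rechecking, though the March data stand as a partial knockout.

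Longer term, I'll derive two or three verified clones, freeze plenty early and replace cultures every few weeks.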